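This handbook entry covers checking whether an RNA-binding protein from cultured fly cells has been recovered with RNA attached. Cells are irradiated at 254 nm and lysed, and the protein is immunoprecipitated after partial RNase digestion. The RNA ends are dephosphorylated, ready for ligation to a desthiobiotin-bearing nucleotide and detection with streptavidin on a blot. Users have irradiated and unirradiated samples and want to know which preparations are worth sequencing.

1. Use the ready-tagged nucleotide. Desthiobiotin causes trouble on photoprobes, where light can fix its weak RNA contacts, and those probes need an alkyne with tagging afterwards. Here irradiation has already finished, so an extra click step gains nothing.
2. Ligate, wash, run a denaturing gel and blot. Washing removes the free label, and the gel separates noncovalent partners.
3. Compare with the unirradiated lane, which shows the background. Proceed with preparations that give a UV-dependent smear just above the protein's expected size, because this indicates attached RNA.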